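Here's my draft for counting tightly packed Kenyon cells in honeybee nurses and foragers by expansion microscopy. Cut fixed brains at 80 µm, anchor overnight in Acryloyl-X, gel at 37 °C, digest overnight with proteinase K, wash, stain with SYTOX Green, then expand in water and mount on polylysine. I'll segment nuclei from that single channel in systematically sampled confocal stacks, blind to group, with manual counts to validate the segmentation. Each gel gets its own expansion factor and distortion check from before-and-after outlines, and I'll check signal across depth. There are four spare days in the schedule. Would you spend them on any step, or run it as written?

What the confocal records is SYTOX fluorescence from nucleic acid held in a swollen gel. Turning that into Kenyon cell counts requires that nuclei survive processing, remain visible, separate into single objects and represent the tissue fairly in both nurses and foragers.

Does the DNA stay put when proteinase K removes the protein? Acryloyl-X anchors proteins, but long genomic DNA remains entangled in the polymer network, so nuclear staining normally survives. There is no antibody or fluorescent protein signal to lose, and the dye goes in after polymerisation and digestion, escaping both.

Could expansion in water strip the stain? SYTOX Green binds DNA tightly, and low salt generally favours the binding of a cationic dye. Expansion will dilute the signal, but nuclei are bright targets. Poor penetration or dimming deep in the gel would show up in your planned depth check.

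Might tightly packed nuclei merge, or one patchy nucleus split into several objects? Expansion enlarges the gaps between neighbours, and manual counts test precisely these segmentation errors. A single channel does not label cell type, but Kenyon cell bodies form anatomically distinctive clusters in and around the calyces, so a further marker would add little to this comparison.

Could the gels themselves create a group difference? Older forager tissue might digest or swell differently, which would bias densities if you assumed one common expansion factor. You measure it for each gel and check distortion, so that assumption is not being made. An overnight digestion is also reasonable for 80 µm sections of soft brain tissue, and polylysine limits drift during acquisition. Systematic sampling and blinding address the choice of fields and the observer's expectations.

Each step between fluorescence and count is thus either supported by the chemistry or already measured in your design. An additional pilot would largely repeat what the first gels will tell you, and I see no particular weakness that longer incubations would remedy. Keep the four days free and run it as written.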